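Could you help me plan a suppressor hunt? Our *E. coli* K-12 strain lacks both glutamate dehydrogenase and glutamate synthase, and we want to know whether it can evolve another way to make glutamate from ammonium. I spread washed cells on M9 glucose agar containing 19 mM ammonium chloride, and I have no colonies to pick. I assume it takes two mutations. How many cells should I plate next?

Raise the ammonium before the cell number. M9 suits the native enzymes, and an inefficient replacement may need several times more, so empty plates say little about mutation rarity. Pour plates with 19, 50, 100, 200 and 270 mM ammonium chloride, dropping any level the wild type cannot tolerate. Spread about 10⁷ washed cells on each and keep them at 37°C for at least eight days. This range is borrowed from *Bacillus subtilis*, so let the series show whether it applies. Report any failure as specific to those concentrations.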